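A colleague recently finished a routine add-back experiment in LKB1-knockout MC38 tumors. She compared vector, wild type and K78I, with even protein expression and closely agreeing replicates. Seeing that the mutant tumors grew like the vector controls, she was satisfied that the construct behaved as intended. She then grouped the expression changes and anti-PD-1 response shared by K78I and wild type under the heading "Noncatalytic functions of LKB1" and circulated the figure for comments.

Add a D194A arm, and withhold that heading until it has been analyzed. K78I has long been described as kinase-dead, but its reported activity is around 10% of wild type. Growth suppression appears to need more than this, whereas much of the expression program and sensitivity to anti-PD-1 can return at that level. Failure on growth therefore does not validate the construct as inactive, however even the expression or tight the replicates. D194A removes the aspartate that binds magnesium and is inactive, and its transcriptional profile is expected to lie near the knockout's.

The revision should begin with all four lines run side by side, with LKB1 protein matched across the add-backs. She should compare their phospho-SIK or phospho-AMPK with vector. The same blot should carry serial dilutions of wild-type lysate in knockout lysate, to show that it resolves less than 10% of the full signal. This matters because residual activity can differ with substrate and expression.

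Next, she should plot (mutant − vector)/(wild type − vector) separately for growth, drug response and the log expression of clearly regulated genes. These ratios describe how much of a phenotype returns. A saturated response can return completely with little enzyme activity.

Her heading is supported wherever both mutants rescue. Where only K78I rescues, it should say that low activity appears sufficient. Where neither does, more activity is probably needed. Those last two readings require evidence that the failing mutant reaches its usual location and binds its usual partners, since misfolding could also destroy a scaffold. Bypassing the knockout with a constitutively active substrate would add weight.

If she must present now, the legend could read, "The hypomorphic K78I allele separates these phenotypes, consistent with different activity thresholds. Excluding scaffolding requires an inactive allele." She should be especially cautious about drug response, for which the catalytic explanation is less direct than it is for transcription.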